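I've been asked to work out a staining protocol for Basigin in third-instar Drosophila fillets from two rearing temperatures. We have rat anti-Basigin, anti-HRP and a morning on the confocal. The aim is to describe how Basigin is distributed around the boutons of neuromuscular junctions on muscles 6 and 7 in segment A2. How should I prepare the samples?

I'll be relying on one probe, perhaps in crosslinked tissue, and a protein can seem sparse simply because its binding site is blocked. The immune receptor Siglec-1, for instance, partly escapes one antibody by holding on to its own cell's sugars.

For that to mislead me, the site must become unavailable in the structure I'm examining. With Basigin, fixing first loses the epidermal signal, possibly through masking, so epidermal work needs 15 minutes of primary on live fillets and can't use junctions as its control. But the junctions themselves are my subject, and they stain well after fixation. A blank epidermis costs me nothing.

I'll use the conventional order. I'll fix in 4% paraformaldehyde for 18 minutes, then wash and block with 0.3% Tween-20, since this antibody reportedly needs it instead of Triton X-100. Both primaries come next, then the secondaries, and I'll image the two groups at matching settings.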